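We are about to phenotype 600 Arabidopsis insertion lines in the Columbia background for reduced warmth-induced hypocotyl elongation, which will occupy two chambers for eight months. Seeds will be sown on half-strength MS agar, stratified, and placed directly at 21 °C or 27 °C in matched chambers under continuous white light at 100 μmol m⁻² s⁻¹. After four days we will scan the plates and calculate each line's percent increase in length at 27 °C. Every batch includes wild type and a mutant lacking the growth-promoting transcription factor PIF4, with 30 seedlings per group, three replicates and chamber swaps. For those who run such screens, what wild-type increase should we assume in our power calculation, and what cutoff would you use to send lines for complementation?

Before picking a number, let's see how much response your conditions leave for a mutant to lose. Chamber differences are covered by your swaps, and the pif4 control shows what a strong defect looks like. Warmth can speed germination, which matters at four days, but stratification should limit that.

The light gives me more pause. It is tempting to assume the familiar doubling or tripling, but that depends on photoperiod, spectrum and seedling age. Here I am drawing on known Arabidopsis biology: blue light, acting through cryptochrome 1, strongly restrains PIF4 and warmth-induced elongation. Continuous white light at your intensity keeps that brake on, with no night and only four days for growth. There is a real risk that Columbia stays very short at both temperatures.

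Suppose it goes from 1.2 to 1.5 mm. A line with half the response then differs from wild type by only 0.15 mm. Could 90 seedlings resolve that? They would average down tracing error, but plate effects have only three replicates, and seed-lot differences do not average away. Your pif4 control might even differ significantly from wild type while the partial defects you want go undetected for eight months.

So how could we widen the gap? Growing longer costs throughput and leaves the brake on. Short days would help, but bring clock timing further into the phenotype. Continuous red light removes the blue suppression while keeping phytochrome B temperature sensing and your schedule. You would miss genes specific to blue signalling, which seems an acceptable price.

I would run the screen under continuous red at about 50 μmol m⁻² s⁻¹, after a one-week pilot of wild type and pif4 under both red and your white light. I am fairly sure red will separate them better, though less sure by how much. Provisionally assume a 100 percent increase under red, then substitute the pilot's mean and between-plate variance. Send lines for complementation when they show less than half the same-batch wild-type increase across all three replicates.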